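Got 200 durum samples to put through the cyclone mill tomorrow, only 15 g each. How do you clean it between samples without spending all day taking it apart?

I'd clean it dry with a vacuum and brush, and only open the grinding chamber periodically. Cyclone mills largely clear themselves with their own airflow, which is enough for routine protein, colour and similar tests.

Feed each sample steadily, then let the mill run empty for 15 to 20 seconds. Tap the cyclone and remove the cup. With the motor stopped, brush and vacuum the hopper, outlet and cup seal, then fit a clean cup. Having three or four cups lets a helper bag and clean while you grind. At two to three minutes per sample, you're still looking at seven to ten hours, so label everything today and book a second session if you're alone.

Every 20 to 25 samples, unplug it, lift the lid and brush out the impeller, grinding ring and screen. Clean the air filter too, since poor airflow causes both heating and carryover. Do this sooner if recovery drops or the meal gets noticeably warmer. Avoid water, which turns the flour to paste, and wear a dust mask and hearing protection. Compressed air helps with stubborn corners, but only use it under extraction.

With only 15 g, I'd skip purging unless you're measuring something sensitive to carryover, such as α-amylase, where one sprouted sample can contaminate the next. In that case, grind and discard the first 2 g of each sample if you can spare it, leave visibly sprouted lots until last, and open the mill after each of those. Duplicate falling numbers need about 14 g, so they leave no room for a purge.

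Before starting, try the routine on spare grain and weigh what you recover. For amylase work, grind a sprouted lot followed by three sound portions. If the first reads higher than the third, clean more thoroughly. Record tomorrow's milling order too, so you can check any odd result against the sample before it.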